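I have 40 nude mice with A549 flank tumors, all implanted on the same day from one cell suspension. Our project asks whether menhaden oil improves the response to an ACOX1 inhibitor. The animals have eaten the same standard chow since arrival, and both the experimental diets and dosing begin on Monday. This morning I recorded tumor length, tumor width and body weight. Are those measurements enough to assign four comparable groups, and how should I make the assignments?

Yes, caliper volume is the right basis for this allocation. Size becomes a poor guide when diet or treatment changes what tumors contain, so that fluid, necrosis or stroma takes up more space in some arms than in others. Your animals have received neither the diets nor the drug, so no such difference can have been induced. Go ahead with ordinary blocked randomization.

1. Confirm that each mouse has a unique identifier. If Monday is several days away, repeat the measurements just before allocation, using one operator and the same calipers.
2. Calculate volume as length × width² ÷ 2, taking the shorter dimension as width. Readings in millimeters give cubic millimeters.
3. Apply the entry criteria in your approved protocol. Record any exclusions for poor engraftment, excessive size, ulceration or ill health before anyone knows the assignments.
4. Rank eligible mice by volume and divide the ranking into consecutive blocks of four.
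5. Within each block, use computer-generated random numbers to assign one mouse to each combination of diet and drug or vehicle. Assign any leftover mice randomly to different arms, and save the seed.
6. Tabulate the mean and spread of volume and body weight for each arm. Keep the individual starting volumes for use as a covariate, and avoid swapping animals by eye.
7. Arrange housing so that each cage receives one diet and each diet is represented by several cages. Agree on any regrouping with the animal care staff.
8. Code the treatments so that the person taking later measurements does not know who receives the inhibitor.
9. Begin the diets and dosing as scheduled, and continue measuring tumors and body weight for growth curves and humane limits.

If all 40 animals qualify, you will have ten per arm with closely matched starting volumes.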